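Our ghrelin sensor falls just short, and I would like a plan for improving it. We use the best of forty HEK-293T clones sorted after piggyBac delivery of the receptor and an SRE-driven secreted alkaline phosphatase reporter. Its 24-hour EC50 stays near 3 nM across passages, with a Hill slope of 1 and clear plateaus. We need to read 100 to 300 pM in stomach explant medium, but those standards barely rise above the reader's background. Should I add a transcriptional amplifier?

Adding an amplifier is the usual first move, and here it is the right one. I would advise waiting if your EC50 came from transient co-transfection. That can make a design appear a hundredfold less sensitive or worse, probably because plasmid copies vary so much among cells, and integrating the receptor may remove any need for amplification. Your components are already in the genome, and you have screened clones, so the shortfall is real.

1. Define the gap. With a slope of 1, the fractional response is c/(c + EC50). Your targets occupy about 3 to 9% of the range, and that is the signal you need to enlarge.
2. Place a transactivator such as Gal4-VP16 under the SRE promoter, and put the phosphatase under its matching UAS promoter.
3. Integrate these into your clone with an unused selection marker. Use Sleeping Beauty, because piggyBac transposase could remobilize your existing inserts. Select for about ten days and confirm that untransfected cells of that clone die.
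4. Apply vehicle and 1 pM to 10 µM ghrelin in triplicate for 24 hours, with extra points between 100 and 300 pM. Include the parent clone and receptor-free reporter cells under identical conditions.
5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope. Check both plateaus and compare log EC50 over independent runs.
6. Require graded responses throughout your target range, all above the vehicle mean plus three standard deviations. Amplifiers also magnify leaky expression, so a larger signal alone does not show success.
7. If the new pool is borderline, or you want a permanent line, sort single cells and screen a few dozen clones.
8. Validate the chosen line with a ghrelin receptor antagonist, in explant medium, and over several passages.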